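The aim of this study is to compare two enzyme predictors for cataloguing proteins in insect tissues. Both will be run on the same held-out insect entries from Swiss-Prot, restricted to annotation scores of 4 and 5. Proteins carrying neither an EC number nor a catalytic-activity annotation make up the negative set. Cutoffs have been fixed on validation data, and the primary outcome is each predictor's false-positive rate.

The customary analysis would favor whichever predictor flags fewer negatives. That could reward a model for missing real enzymes, since extensively annotated entries may document catalysis outside the two filtered fields.

We will therefore grade every negative before opening the predictions, using current names, families, EC and reaction fields, Gene Ontology terms, qualifiers and cautions. Ordered rules will deal first with inhibitors, pseudoenzymes and noncatalytic subunits. Proteins with explicit catalytic annotations will count as enzymes, and those with only name, family or tentative support as likely enzymes. Nonenzymes must have a recognized noncatalytic function and no sign of catalysis. Sparse or contradictory records will be uncertain. We will read examples from each grade before freezing the rules.

For each predictor, we will present counts, mean probabilities and proportions flagged by grade. Calls concentrated in the enzyme grades will suggest label error. The main comparison will use supported nonenzymes and will be repeated with uncertain proteins added, as these may be harder. The pooled figure will be labeled "positive calls among proteins lacking enzyme annotation." Grades remain provisional because homology-based annotations can share either predictor's errors.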